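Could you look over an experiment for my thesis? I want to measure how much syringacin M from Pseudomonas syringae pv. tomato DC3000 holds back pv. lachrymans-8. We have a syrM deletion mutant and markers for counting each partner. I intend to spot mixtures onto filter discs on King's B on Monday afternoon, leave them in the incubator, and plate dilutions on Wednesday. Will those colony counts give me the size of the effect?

Your discs would sit on moist agar from Monday to Wednesday, and under those conditions this pair shows no bacteriocin-dependent suppression. The effect appears once the co-culture has been dried and allowed to regrow. Mitomycin C is no dependable substitute, since it can raise syrM transcripts without revealing competition. Here is how I would run it.

1. Prepare two 1:1 mixtures at OD600 0.01, one of lachrymans-8 with DC3000 and one of lachrymans-8 with the deletion mutant.
2. Overlay King's B plates with 0.5% agar containing 1 mM CaCl₂. Calcium makes the purified protein more active, though its value on discs is unproven.
3. Lay down 6 mm filter discs, spot 5 µL on each, and incubate for 16 hours at 28°C.
4. On Tuesday morning, lift half the discs of each mixture off the agar. Hold them for 4 hours at room temperature in a sealed box above saturated MgCl₂, which gives 32.5% relative humidity. This is the essential addition to your plan. Leave the others as undried controls.
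5. Transfer every disc to a fresh overlaid plate and incubate until 48 hours after spotting.
6. Resuspend the cells and count both partners on selective plates.

Expect drying to cut producer numbers about a hundredfold. With that much killing from the treatment alone, a difference between dried and undried discs cannot be credited to syringacin M. Confirm that the wild type and mutant rebound similarly, then compare lachrymans-8 counts between the two mixtures, separately for each treatment.

The undried mixtures should look alike. On the dried and regrown discs, lachrymans-8 should persist but reach lower numbers beside the wild type. Report that difference as your effect size, with the undried comparison next to it.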